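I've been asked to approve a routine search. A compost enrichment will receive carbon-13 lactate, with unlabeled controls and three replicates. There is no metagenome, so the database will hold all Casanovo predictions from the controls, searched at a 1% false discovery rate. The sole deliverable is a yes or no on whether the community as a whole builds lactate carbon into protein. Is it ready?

Many candidate sequences will be chasing one assignment per spectrum, and in any such contest a rival can displace the rightful winner. With de novo databases, wrong same-mass variants do exactly that, sending label to the wrong taxon or none. If I needed to name the consumers, I would filter above 0.99 before searching.

But nobody needs names here. Displacement may well occur, yet a misnamed peptide is still a peptide from this community. Its heavy isotope signal comes from the measured ions, and swapping a few residues in its name cannot create or erase that shift relative to the controls. I'll run the search as written, compare incorporation with the unlabeled bottles, and report yes or no.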